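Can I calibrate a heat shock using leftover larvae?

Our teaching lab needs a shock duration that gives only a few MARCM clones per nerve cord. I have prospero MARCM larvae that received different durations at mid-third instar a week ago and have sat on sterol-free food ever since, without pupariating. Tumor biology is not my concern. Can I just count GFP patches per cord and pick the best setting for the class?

You could underestimate induction and choose too long a shock. In week-old clones like yours, many neuroblasts look quiescent and have lost GFP, so whole patches may be missed. Those cells still contain Miranda.

Stain for it and count separate three-dimensional clusters of supernumerary neuroblasts across each cord, green or otherwise. Use unshocked larvae of the same age and diet to recognize normal solitary neuroblasts. This misses clones without extra neuroblasts and has not been confirmed by lineage tracing, so verify your chosen setting in fresh larvae about three days after shocking.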